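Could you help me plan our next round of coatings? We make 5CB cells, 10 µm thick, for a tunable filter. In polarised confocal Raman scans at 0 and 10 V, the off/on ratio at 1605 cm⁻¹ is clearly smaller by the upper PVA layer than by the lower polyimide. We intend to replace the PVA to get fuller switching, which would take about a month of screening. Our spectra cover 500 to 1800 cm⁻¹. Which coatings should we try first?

Hold off on screening, because the PVA may be fine. Voltage changes 5CB's refractive index, disturbing the focus and signal unequally at your two depths, and that could produce most of the contrast. Your files already contain the polarisation-insensitive 625 cm⁻¹ band. After checking that it stays steady under polarisation rotation in an aligned, untwisted cell, divide the 1605 cm⁻¹ intensity by it in every spectrum. Then recompute off over on. If the surfaces agree within noise, these scans give no reason to replace PVA. If they still differ, rank replacements using the corrected ratio.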